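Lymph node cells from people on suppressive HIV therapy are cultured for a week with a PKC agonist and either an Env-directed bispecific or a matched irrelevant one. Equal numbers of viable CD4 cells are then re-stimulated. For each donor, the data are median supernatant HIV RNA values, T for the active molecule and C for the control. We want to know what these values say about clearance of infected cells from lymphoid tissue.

Let V be the RNA released after vehicle pretreatment. Agonist alone leaves a donor-specific fraction f, giving A = fV. An inert control gives C ≈ fV. If the bispecific removes a fraction k of the remaining signal, T/C ≈ 1 − k.

Although f cancels, k describes only what the agonist left. If the agonist already silenced the targetable cells, k approaches zero however potent the bispecific is.

Therefore, measure V and A in every donor. Where A/V falls beyond replicate variation, call a null result inconclusive and retain the donor. This mechanism is unproven, but f is directly measurable.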